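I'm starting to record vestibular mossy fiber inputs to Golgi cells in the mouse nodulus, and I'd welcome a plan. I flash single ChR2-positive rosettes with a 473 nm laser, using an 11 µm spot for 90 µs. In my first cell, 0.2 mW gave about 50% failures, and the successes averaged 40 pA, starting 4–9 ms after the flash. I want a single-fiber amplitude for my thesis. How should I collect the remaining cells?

Treat that 40 pA as provisional, because those late, scattered onsets suggest incomplete release. A weakly lit terminal may release only about one vesicle, giving roughly 40% of its unitary current. This varies between labs, so test it in your next cell.

Your present energy is 0.2 mW × 90 µs = 18 nJ. Start below threshold and work upward, with 80–100 trials per setting and a search window of 10 ms or more. Track success size, failures, latency and its SD separately. Use the lowest energy at which size and failures both flatten out, looking for about 1–2 ms latency and 0.1–0.2 ms jitter. Report successes from that plateau only, even if occasional failures remain. Recalibrate at every rosette, as requirements can differ twentyfold.

Don't back off just because successes initially grow. Suspect a second fiber if they jump again after leveling off. Your small spot is what isolates the input, so walk it away in 2 µm steps at working energy and expect silence within about 11 µm. Finally, compare with electrical responses and miniatures, and confirm TTX block.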